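Dear colleague,

At 37°C, the enzyme used to tag accessible DNA works well on fresh nuclei. Fixed nuclei give better promoter signal at 55°C, although that heat worsens results from fresh ones. Possibly the crosslinks left by fixation protect them.

Similarly, the medium and additives used to convert fibroblasts into neurons make glial progenitors look a poor source of dopamine cells. Change the medium and drop the cocktail, and they do well. Each default shortchanges the material it wasn't chosen for.

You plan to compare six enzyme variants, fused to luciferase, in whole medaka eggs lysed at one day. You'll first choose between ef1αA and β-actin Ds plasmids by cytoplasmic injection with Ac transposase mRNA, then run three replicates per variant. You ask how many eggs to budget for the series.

That number depends on a promoter trial with a default of its own. Read promoters for starting materials, and injection site for temperature or medium. Expect a tie, which would lead you to budget about three times the eggs necessary.

As it happens, ef1αA gives roughly 3.5 times more activity when injected into yolk, while β-actin gains nothing. Use ef1αA, delivering 2–4 nL of 10 ng/µL plasmid with 100 ng/µL Ac mRNA into one-cell yolk, and confirm the gain with your enzyme. About two-thirds survive, so inject roughly 65 eggs per 40-egg lysate, or 1,200 for all eighteen. Normalize each variant to luciferase in the same lysate.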